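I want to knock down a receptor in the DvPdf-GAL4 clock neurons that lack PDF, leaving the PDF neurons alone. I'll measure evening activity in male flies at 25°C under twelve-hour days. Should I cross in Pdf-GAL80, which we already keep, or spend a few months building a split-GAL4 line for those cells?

The first option trusts an inhibitor to cover a whole group of cells. That fails when some members receive too little to stop them working, so that supposedly excluded cells still shape the result. It's the probable reason why one copy of Cry-GAL80 leaves DvPdf-GAL4 active in the PDF-positive small ventrolateral neurons, even though they contain CRY.

But escape belongs to particular pairings of driver and repressor, and yours is one that works: Pdf-GAL80 does block DvPdf-GAL4 in PDF neurons. A new split line would cost you months for an exclusion that you can already achieve. Cross in Pdf-GAL80, run your usual parental controls, and treat the knockdown as acting in the driver's PDF-negative cells.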